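An anatomist would naturally take the distance between matching landmarks as the error of the program that aligned a brain section to its atlas. But a person placed those landmarks, and her error is included. Improving the program may barely move the score.

An analyst extracting drugs into detergent may likewise treat everything left after decanting as extract. At high salt, however, a watery layer lies underneath and adds to the volume. Each number covers more than its name admits.

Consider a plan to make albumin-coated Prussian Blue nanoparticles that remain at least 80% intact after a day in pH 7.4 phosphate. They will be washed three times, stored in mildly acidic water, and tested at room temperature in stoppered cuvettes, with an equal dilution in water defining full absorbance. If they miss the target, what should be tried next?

The shortfall includes whatever the change of medium does to colour. That portion resembles the annotator's error or the hidden layer, and it makes degradation look excessive. Adding albumin could be as fruitless as refining the program.

In fact, about 20% of the peak vanishes within seconds at pH 7.4 as the band shifts reversibly to shorter wavelengths. Even wholly intact particles would barely pass. The next thing to change is therefore the reference. Blank with buffer at assay temperature, mix the stock into that buffer, and read near 685 nm within a minute. Use this as 100%, and revisit the coating only if the next day's reading falls below 80% of it.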